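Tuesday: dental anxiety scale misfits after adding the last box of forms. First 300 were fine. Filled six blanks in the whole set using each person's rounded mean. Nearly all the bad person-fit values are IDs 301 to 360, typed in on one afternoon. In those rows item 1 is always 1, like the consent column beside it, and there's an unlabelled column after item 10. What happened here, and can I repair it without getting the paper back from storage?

Rows 301 to 360 are almost certainly shifted one column to the right. The consent value probably got entered twice, so item 1 holds consent, item 2 holds the real item 1, and the real item 10 sits in the unlabelled column. That would explain the person misfit, and six filled blanks are far too few to account for it. I should be able to repair this without the paper.

First I'll check that the unlabelled column is filled only for those IDs and contains valid response codes. I'll also look at each row, especially at either end of the block, in case the slip started or stopped partway. An empty last cell could mean either an unshifted row or a skipped item 10.

Working by script on a copy, I'll turn the six imputed values back into blanks before moving anything. Any in that block used a mean that included consent, and Rasch handles missing answers anyway. Then, for the affected rows only, I'll move everything from item 2 through the unlabelled column one place left, into items 1 to 10. Any reverse scoring needs undoing before the move and reapplying afterwards.

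To test the repair, I'll score those 60 people with item parameters anchored to the first 300. If I'm right, their item means should follow much the same pattern as the earlier forms, and person misfit should fall to about the same rate. Then I can refit all 360 and log the correction.

If a few rows remain ambiguous, I'll set them aside rather than shuffle answers until they fit. If the whole block still misfits, or the extra column isn't plausible as item 10, I'll ask whoever typed it about the layout and carry on with the first 300 until I can get that one box back. For the next batch, I'll use an entry form with one labelled field per item.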